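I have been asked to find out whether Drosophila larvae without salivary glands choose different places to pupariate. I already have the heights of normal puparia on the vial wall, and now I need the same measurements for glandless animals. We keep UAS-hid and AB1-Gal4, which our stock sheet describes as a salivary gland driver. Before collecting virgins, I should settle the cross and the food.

I need live animals, and AB1 with hid leaves no surviving larvae, probably because it also expresses in vital tissues. C147, T155 and 34B fail likewise. I will order GawB-derived hsp70-Gal4, which is constitutively active in larval glands, and cross that to UAS-hid without any heat shock. The vials will stay at 25°C, always below 30°C, since heat could induce hid everywhere. Fresh, moist yeast paste should carry the glandless larvae to pupariation, and I will remeasure controls on it too. Survival rates are not established, so I will first check gland loss and pupariation in a pilot.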